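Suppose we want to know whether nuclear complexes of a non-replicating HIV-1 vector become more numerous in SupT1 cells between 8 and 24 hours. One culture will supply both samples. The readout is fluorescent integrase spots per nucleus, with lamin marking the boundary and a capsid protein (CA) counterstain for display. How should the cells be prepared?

Unequal vector dosing is no concern, because both samples come from one culture.

The plan does include staining a protein within an assembly, where covered sites can pass for absent ones. Detergent-resistant assemblies on Western blots can hide attached phosphate in this way. Here CPSF6 will conceal nuclear CA, and revealing it efficiently in T cells would require both PF74 and methanol.

To distort the answer, though, concealment must affect the signal being counted. Integrase fluorescence needs no antibody, so a complex counts equally whether its CA is bright or invisible.

Ordinary preparation therefore serves. Fix in 4% formaldehyde for 15 minutes, permeabilise with detergent and stain. Count integrase spots within the lamin boundary in three dimensions, using the same settings at both times.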